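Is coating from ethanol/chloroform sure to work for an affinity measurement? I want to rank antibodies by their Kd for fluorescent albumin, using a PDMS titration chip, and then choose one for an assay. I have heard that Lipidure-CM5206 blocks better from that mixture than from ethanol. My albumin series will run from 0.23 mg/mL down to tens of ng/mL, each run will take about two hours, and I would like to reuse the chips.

Yes, it reduces albumin adsorption on PDMS at your top concentration over a few hours of flow. A coating from ethanol alone can leave the walls taking up albumin as though untreated, so switch. What has not been shown is protection at the bottom of your series, thousands of times lower.

That matters because the fraction of antibody sites occupied is L/(Kd + L), where L is free albumin. If the walls remove some and you fit the nominal concentration, binding looks weaker than it is. Your best antibodies depend most on the lowest points.

1. Dissolve the polymer to 0.5 wt% in absolute ethanol and chloroform, 1:9 by volume. The vapour is toxic, so use a fume hood.

2. Expose a sacrificial chip briefly. PDMS swells in chloroform, and distorted channels would change your dilution ratios. If its shape and bonding hold, coat the rest.

3. Get the chips completely dry. You could begin with a night of venting followed by vacuum, though that is only a suggested schedule. Dry chips can be autoclaved at 120 °C for 20 min.

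4. If you coat straight after plasma bonding, verify the blocking. Give a coated and a bare channel 3 h of 0.23 mg/mL FITC-BSA in medium, rinse with water, and look for a clearly darker coated channel at the same camera settings.

5. Run the whole series without antibody, and compare each outlet with the same dilution made off the chip. Check recovery of the antibodies separately.

As for reuse, yes, albumin adsorption stays low through several cycles of methanol or paraformaldehyde fixation, ethanol washing and heat sterilisation. If you clean some other way, repeat step 5 afterwards.

Use the mixture, fit Kd over the concentrations where recovery is confirmed, and choose your antibody from those fits.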